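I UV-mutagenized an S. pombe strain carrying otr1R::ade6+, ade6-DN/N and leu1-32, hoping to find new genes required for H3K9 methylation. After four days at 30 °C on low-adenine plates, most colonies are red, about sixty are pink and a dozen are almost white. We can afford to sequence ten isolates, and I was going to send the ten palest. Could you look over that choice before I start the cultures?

Choose from the pinks. Complete loss of H3K9 methylation looks nearly white with ade6-m210, but with your ade6-DN/N allele, even clr4∆ is distinctly pink. Whiter colonies do not indicate greater heterochromatin loss. They can be chaperone or transcription mutants, or have silenced a gene needed to make pigment.

Restreak your candidates beside the parent and an otr1R::ade6+ ade6-DN/N clr4∆ strain under your screening conditions, and take forward ten that match clr4∆. Save the near-whites only if noncanonical regulators interest you. Results differ between labs, so check the shade on that control first.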